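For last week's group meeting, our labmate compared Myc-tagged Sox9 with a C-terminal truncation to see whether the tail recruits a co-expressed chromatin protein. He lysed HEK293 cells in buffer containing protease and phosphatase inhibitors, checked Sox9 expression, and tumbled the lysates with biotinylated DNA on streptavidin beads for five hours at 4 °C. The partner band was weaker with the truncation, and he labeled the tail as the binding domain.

The most serious gap is that nothing shows the truncated Sox9 was still present at hour five. His buffer offers little protection from the proteasome, and chilling may not save a construct that deletion has made vulnerable. Selective breakdown would give him the same blot as lost binding.

For the repeat, he should add 2 µL of 10 mg/mL MG-132 per milliliter of every lysate, freshly and on top of the existing inhibitors. Any diluent needs the same 20 µg/mL. This practice rests on sparse experience with Oct4, so a pilot against DMSO should decide whether Sox9 needs it. He should sample the suspended beads and liquid together at the beginning and end, then probe for Myc and the partner. If final signal over initial signal falls well below one despite treatment, he needs a shorter incubation or different inhibitors.

He should also check that his probe supports recruitment, because single and paired sites may behave differently. Finally, either construct could shift partner abundance. At comparable Sox9 recovery, he should report bound partner over input partner, minus the corresponding value without Sox9. If inputs are far apart, he should make the partner separately and add equal portions.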